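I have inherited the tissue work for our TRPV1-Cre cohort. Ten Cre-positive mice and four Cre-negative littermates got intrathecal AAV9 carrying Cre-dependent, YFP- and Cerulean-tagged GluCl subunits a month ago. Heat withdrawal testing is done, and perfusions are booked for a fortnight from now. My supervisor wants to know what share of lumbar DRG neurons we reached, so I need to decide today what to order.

My instinct is anti-GFP, but this route can leave too little channel protein per neuron to score, even with staining. I would probably miss cells. I'll order RNAscope reagents and a matching eGFP probe instead, since detecting the tags' mRNA sidesteps protein abundance. Matching sections get a negative-control probe, and their background mean plus two standard deviations becomes my cutoff. With imaging settings fixed, I'll score at least 300 neurons per mouse and report the fraction carrying either transcript. The four injected littermates get identical treatment, because they reveal expression without Cre.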